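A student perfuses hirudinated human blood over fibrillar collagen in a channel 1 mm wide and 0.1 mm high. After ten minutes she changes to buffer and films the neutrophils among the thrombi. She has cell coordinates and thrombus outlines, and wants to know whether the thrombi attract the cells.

The buffer cut off platelet supply before filming began. Growing thrombi probably release attractants that flow draws into downstream plumes, although these have only been modeled. A cell climbing a plume travels upstream, so direction should require both growth and flow. Washing or stopping flow indeed leaves healthy neutrophils slower and undirected.

She should therefore repeat with whole blood flowing throughout. At wall shear γ = 100 s⁻¹, Q = γ × width × height²/6 gives 10 µL/min. She should grow thrombi for ten minutes, film for twenty, and test whether crawling steps favor upstream.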